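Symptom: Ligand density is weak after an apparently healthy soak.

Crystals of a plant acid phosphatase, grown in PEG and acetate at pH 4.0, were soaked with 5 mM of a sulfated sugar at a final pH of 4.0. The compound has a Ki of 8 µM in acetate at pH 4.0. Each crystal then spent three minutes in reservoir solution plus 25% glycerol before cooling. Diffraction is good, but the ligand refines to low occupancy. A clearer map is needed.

Likely cause: The ligand washed out during cryoprotection.

With sulfated substrate mimics, poor density can mean that crystals were soaked at a pH where binding is far weaker than in the assay. That does not apply here, because the Ki was measured at the pH of the soak, in the same buffer. At 5 mM, the ligand is about 600 times above Ki, so there is no reason to search for another pH. The glycerol solution, however, contained no ligand, and a small molecule can diffuse out of a crystal within minutes.

Remedy: Repeat the ordinary soak in mother liquor. Prepare the cryoprotectant with the same 5 mM ligand, pass the crystal through it for a few seconds, and cool it immediately. Alternatively, include glycerol in the soak and mount directly from that drop.

Check: Calculate an omit map and confirm that density covers the sugar as well as its sulfate groups. If occupancy remains low, extend the soak and examine whether a neighboring molecule obstructs the pocket. Try cocrystallization if access is blocked.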